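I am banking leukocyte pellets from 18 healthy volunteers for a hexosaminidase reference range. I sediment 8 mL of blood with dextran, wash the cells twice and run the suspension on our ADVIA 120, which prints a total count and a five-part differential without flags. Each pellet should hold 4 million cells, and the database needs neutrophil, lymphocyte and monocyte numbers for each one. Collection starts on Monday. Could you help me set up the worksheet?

Your differential is taken after dextran, on an instrument that identifies neutrophils by myeloperoxidase. Even gentle isolation releases some of that enzyme, so paler neutrophils land in the monocyte gate, with or without a flag. Misreading just a tenth of a 60% neutrophil population would double a 6% monocyte count.

Give the worksheet four sections.

1. Enter each volunteer's whole-blood count and differential before adding dextran.
2. Enter the suspension's total from the baso channel, which reads nuclear features and is unaffected. Divide 4 million by this concentration, so that 8 million cells per mL calls for 0.5 mL.
3. Enter fractions from a stained cytospin or lineage-marker flow cytometry, and name the method. Choose flow if monocyte precision matters. Leave out the suspension's automated differential.
4. Multiply each fraction by 4 million.

Keep timing consistent and spins few, and express hexosaminidase per leukocyte, because residual red cells supply most of the protein. The shift's size is not well established, so compare your first blood and suspension peroxidase plots for leftward neutrophil movement.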